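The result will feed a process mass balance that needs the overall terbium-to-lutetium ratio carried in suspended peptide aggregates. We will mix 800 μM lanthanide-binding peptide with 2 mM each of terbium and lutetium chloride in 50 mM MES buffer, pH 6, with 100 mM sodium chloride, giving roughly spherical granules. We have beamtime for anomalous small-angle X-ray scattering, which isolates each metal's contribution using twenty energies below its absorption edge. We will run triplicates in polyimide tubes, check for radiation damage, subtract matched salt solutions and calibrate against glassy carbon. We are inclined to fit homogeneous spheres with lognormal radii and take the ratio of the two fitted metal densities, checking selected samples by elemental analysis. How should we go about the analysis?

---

With 4 mM total metal and 800 μM peptide, much of the lanthanide may remain dissolved. Would that be counted as aggregate metal? Uniformly dissolved ions mainly add absorption and a flat background, while the granule signal depends on contrast with the surrounding liquid. Dense peptide granules should hold metal at tens to hundreds of millimolar, so a millimolar mismatch with the salt blank has little effect.

Could the medium create other particles? MES binds lanthanides weakly, chloride complexes are weak too, and pH 6 is below where I would expect appreciable hydroxide precipitation at these concentrations. Salt may influence aggregation, but that is part of the condition being measured.

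Does one metal interfere with the other's scan? The terbium and lutetium L3 edges lie near 7.51 and 9.24 keV, with terbium's other L edges near 8.25 and 8.71. Terbium therefore fluoresces during the lutetium scan, but that background is essentially flat in angle. Its scattering factor also changes gently just below the lutetium edge, where lutetium's changes sharply, and the usual energy-dependent scattering factors account for both.

What if the granules are not homogeneous? A metal-rich shell would change the curve's shape and matter greatly for locating the ions. Here, though, only the overall ratio is needed. At low angles, each metal's scattering amplitude reflects its total excess in the particle, wherever it sits. A homogeneous fit approximates that amount as an average density, and because both metals occupy the same granules, the shared volume and absolute calibration cancel in the ratio. Imperfections in the lognormal distribution should largely cancel likewise. The planned elemental analysis provides an independent test of any remaining bias, while the damage checks and triplicates cover stability and repeatability.

I am reasonably confident that the proposed analysis will serve the mass balance. Go ahead as planned, fitting homogeneous spheres with lognormal radii and taking the ratio of the fitted terbium and lutetium densities.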